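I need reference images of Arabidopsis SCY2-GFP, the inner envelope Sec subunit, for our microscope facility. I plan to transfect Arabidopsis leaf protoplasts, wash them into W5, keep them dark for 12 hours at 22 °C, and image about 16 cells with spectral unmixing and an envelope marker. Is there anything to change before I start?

Chlorophyll bleeding into the GFP channel is the obvious worry, and your unmixing deals with it.

The plan does resemble ones that trust an address label to guarantee arrival. Cargo can stop short and be photographed in the wrong place, as with a fluorescent NADPH sensor that stays outside mitochondria, for unknown reasons, when its internal linker is long.

For your incubation to mislead, some stage of the route would have to need light. That is true of the related subunit SCY1, which remains stromal in dark protoplasts and reaches thylakoids under illumination. But you are imaging SCY2, whose destination is the inner envelope, and it is known to localize there correctly in darkness.

Run the plan as written, with 12 dark hours at 22 °C. Expect GFP around the chloroplast rim, matching the envelope marker closely and chlorophyll only weakly.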